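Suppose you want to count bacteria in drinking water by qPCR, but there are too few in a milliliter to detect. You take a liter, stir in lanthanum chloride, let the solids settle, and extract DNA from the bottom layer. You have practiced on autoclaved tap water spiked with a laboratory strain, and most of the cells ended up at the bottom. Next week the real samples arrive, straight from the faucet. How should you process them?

Dissolve sodium bicarbonate in each sample to 20 mM, or 1.68 g per liter, before adding lanthanum chloride to 0.2 mM. Your practice runs can mislead you, because lanthanum flocculation that works in autoclaved tap water may give no enrichment in fresh water. Low alkalinity is the likely, though unproven, reason, and adjusting pH between 7 and 9 won't help. Bicarbonate greatly improves capture, but how much depends on the species. So spike your own organism into unautoclaved water, and check that the bottom layer's share of the target far exceeds its share of the volume.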